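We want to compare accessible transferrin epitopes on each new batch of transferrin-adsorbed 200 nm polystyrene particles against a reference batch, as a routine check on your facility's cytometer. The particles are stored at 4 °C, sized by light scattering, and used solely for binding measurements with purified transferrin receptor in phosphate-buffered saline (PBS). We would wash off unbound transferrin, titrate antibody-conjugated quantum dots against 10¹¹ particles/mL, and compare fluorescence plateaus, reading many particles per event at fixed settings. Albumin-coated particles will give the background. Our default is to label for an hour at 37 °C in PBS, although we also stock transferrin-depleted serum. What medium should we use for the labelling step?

The reason to consider serum would be that its proteins can cover or displace adsorbed transferrin, so epitopes that are accessible in PBS may be hidden in a biological fluid. That would matter if these particles were going into cell culture or animals. But yours only meet purified receptor in PBS, so serum would have you measuring a surface that your experiments never use.

Could we still need it as a blocker? Quantum dot conjugates can stick to exposed polystyrene or to a protein coat. Your albumin-coated particles estimate that background, though, and at matching doses they also account for free dots in the illuminated volume. Serum might lower the sticking, but it could also exchange with the transferrin and blur real differences between batches.

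Then there's the hour at 37 °C after cold storage. That's well below the temperature at which transferrin unfolds in solution, and protein that stays on polystyrene through washing is held by many contacts, with little in PBS to compete it off. The reference gets the same incubation, too, so I don't see a reason to change it.

What about reading many particles at once? At 10¹¹ per mL there are about a hundred per picolitre, so the signal is an ensemble measurement that scales with concentration. You've fixed both concentration and settings, which makes that a fair comparison, and light scattering covers a batch that has aggregated or changed size. Titrating to a plateau deals with having too little antibody. The dots are bulky and won't reach every closely packed epitope, but you're after relative accessibility to a large binding partner, and the receptor is large too. You don't need an absolute transferrin count for that.

None of this gives serum an advantage for your batch check. Label in PBS for an hour at 37 °C, as you planned.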